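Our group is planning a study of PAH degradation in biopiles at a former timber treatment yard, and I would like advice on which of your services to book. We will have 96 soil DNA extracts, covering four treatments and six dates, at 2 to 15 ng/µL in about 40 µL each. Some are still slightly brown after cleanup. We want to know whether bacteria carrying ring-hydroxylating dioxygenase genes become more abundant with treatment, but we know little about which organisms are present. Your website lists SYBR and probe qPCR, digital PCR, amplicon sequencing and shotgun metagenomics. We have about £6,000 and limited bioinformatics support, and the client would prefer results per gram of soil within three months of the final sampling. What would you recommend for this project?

I would book SYBR qPCR on all 96 extracts, plus amplicon sequencing of the dioxygenase products from about 24. SYBR suits an unknown community because it works with degenerate primers, whereas a probe could miss variants. However, broad primers can inflate counts by amplifying unrelated genes, even when the band and a Sanger read look right. Deep sequencing checks this and shows which types respond. Include high and low samples, and add a few uncontaminated soils from the yard to both analyses as background.

Run three assays in triplicate: the Gram-negative and Gram-positive PAH dioxygenase alpha subunit assays (the Cébron primers), plus bacterial 16S to distinguish enrichment from general growth. At 2 µL per reaction, that needs 18 µL of each extract, or much less after dilution. These primers miss some dioxygenase families, so interpret the counts alongside your PAH chemistry.

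The brown colour is probably humic material, which can inhibit PCR. Start with a pilot on about eight extracts, including the darkest, tested neat, at 1:5 and at 1:20 with a spiked control. Digital PCR is the better choice if further cleanup fails and dilution leaves too little target, as it generally tolerates inhibitors better. Probe qPCR would suit later monitoring of a particular variant. I would skip shotgun metagenomics, since adequate depth across 96 soils would probably exceed both your budget and your analysis support.

Do some of the sequencing during the pilot, and ask for the fraction of reads that are dioxygenases in each sample. If it is low, or differences from background vanish when you multiply the counts by it as a rough check, change primers before running all 96.

As a planning allowance, subject to a quote, set aside £3,500 for the pilot and qPCR, £1,500 for sequencing with analysis included, and £1,000 for repeats. Three months is realistic if the pilot is completed on early samples and sequencing is booked ahead.

To report copies per gram of dry soil, record the soil mass extracted, moisture content and elution volume for every sample, including any cleanup steps. If extraction is still to come, add a recovery spike and extraction blanks. Make sure your four replicates per treatment and date come from separate piles where possible, and store the DNA in aliquots at −80 °C so that treatments and dates can be randomised across plates.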